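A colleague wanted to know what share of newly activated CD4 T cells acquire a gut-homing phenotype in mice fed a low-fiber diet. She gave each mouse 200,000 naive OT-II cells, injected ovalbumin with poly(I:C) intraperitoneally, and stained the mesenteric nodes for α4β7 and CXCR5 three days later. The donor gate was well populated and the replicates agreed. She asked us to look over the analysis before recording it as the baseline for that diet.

Repeat the experiment with 5,000, 50,000 and 200,000 donor cells, keeping diet and immunization fixed, and harvest on days 3 and 5.

Her baseline may be too high. Competition for dendritic cells might seem to make a big transfer conservative, but with this immunization, 50,000 or more OT-II cells give a larger α4β7+ fraction in day 3 mesenteric nodes than 5,000 do. Replicates cannot expose a bias they all share. Nor can a check on day 5 alone, because the doses agree by then.

For each day, she should subtract the 5,000-cell percentage from each higher-dose percentage and attach a confidence interval. She should expect a positive gap that closes. Her CXCR5 figure is less worrying, since neither CXCR5+ frequency nor relative egress (donor cells per gram of blood divided by donor cells in the nodes) detectably follows dose.

These expectations rest on one receptor and regimen, so her own titration must settle what happens on this diet. She should then adopt the smallest transfer that gives enough events.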